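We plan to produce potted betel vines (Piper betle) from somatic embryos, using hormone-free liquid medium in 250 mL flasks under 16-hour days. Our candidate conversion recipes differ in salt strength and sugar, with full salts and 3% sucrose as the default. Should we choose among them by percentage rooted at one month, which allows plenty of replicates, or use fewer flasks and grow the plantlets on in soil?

**Best answer**

Your first option scores what something looks like, although you want it for what it can do. Form is often achieved more easily than function, so good and useless candidates can earn similar marks, however many replicates you run. Protein designers meet this when a well-folded, heat-stable molecule hardly binds its target, possibly because its helices are misaligned. They have to select on binding.

For you, percentage rooted is the stability reading and establishment is the binding. A thread and a sturdy taproot each score one, so you could overestimate output and adopt a recipe whose plants die.

That happens in betel's relative, black pepper, where the conversion sugar largely determines root quality. Most embryos convert on 3% sucrose, but their taproots are weak and only about half survive, even after a charcoal rooting stage. On 3% glucose they make thick taproots, and almost all survive direct potting. The explanation is uncertain, and some species prefer sucrose or maltose, so betel needs its own test.

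Take your second option. Include 30 g/L glucose and 30 g/L sucrose at the same salt strength, with three or more flasks apiece. Record root thickness, branching and glassiness, harden all groups alike, and pick the highest product of conversion and survival fractions.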